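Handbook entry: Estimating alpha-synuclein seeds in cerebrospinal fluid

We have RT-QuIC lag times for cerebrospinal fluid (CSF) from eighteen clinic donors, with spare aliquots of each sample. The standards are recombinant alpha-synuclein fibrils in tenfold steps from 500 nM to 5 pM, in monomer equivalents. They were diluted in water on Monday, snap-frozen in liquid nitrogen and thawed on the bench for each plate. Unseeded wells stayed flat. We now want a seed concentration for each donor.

Rerun the samples with new standards before reporting concentrations. Fibrils frozen after dilution in water can seed markedly faster after one thaw, and faster still after five. Such standards make unknowns read too low, even when the controls look clean.

1. Store concentrated stock in single-use aliquots and dilute it on the day. This matters most, because the weakest water dilutions accelerate most. Log freezing before and after dilution separately.
2. Prepare the calibration series in seed-negative CSF. Fibrils in CSF show no obvious freezing effect, but CSF itself can speed or inhibit seeding, with results differing between laboratories.
3. Spike one dose into several donors' seed-negative CSF and into water. This reveals the direction and spread in your assay. Donors can differ by hours, so allow longer runs and report quantities as approximate.
4. Put whole series in each diluent through zero, one and five freeze-thaw cycles. Run them together, with replicate wells and unseeded controls that must stay flat, in three independent experiments. The evidence for the freezing effect is narrow and may not extend to other fibril preparations, patient seeds, slow freezing or long storage.
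5. Score lag blind, as the last reading before fluorescence leaves baseline. Do not judge potency from the seeds' own thioflavin T signal, which can fall as activity rises.
6. Fit lag = a − b × log10(concentration) over the straight region, and read each donor from the fresh CSF curve as 10^((a − lag)/b).
7. Estimate handling bias as apparent/true = 10^(−Δt/b), where Δt is sample lag minus standard lag at equal concentration. Standards running b hours early make samples read tenfold low. Compare slopes too, since one offset cannot repair a tilted curve.
8. Record red cell counts, because even invisible blood can add hours to the lag and lower the estimate.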